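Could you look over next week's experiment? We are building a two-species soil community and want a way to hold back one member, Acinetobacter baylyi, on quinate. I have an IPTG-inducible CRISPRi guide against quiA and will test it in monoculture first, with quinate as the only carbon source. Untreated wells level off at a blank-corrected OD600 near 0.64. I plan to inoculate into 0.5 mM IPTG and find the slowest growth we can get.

Let the cells start growing on quinate before you give them IPTG. With a target they need for feeding, immediate induction may enrich the cells that repress it least. Delaying can make the slowdown almost twice as deep. That has thin support, from another species, so keep your original condition on the plate too.

Start washed, uninduced exponential cells at a cuvette OD600 of 0.1, using 180 µL per well, and read every quarter hour. When the log plot turns straight and upward, add 20 µL of 5 mM IPTG, with water for untreated wells. Do this before the corrected plate reading reaches 0.08. That is your plateau divided by eight, which leaves three doublings for existing QuiA to thin out.

Run for at least a day, and expect a delayed response. Take sliding-window slopes of ln(corrected OD), then compare the lowest with the rate before IPTG and with an induced non-targeting strain at similar OD. Final densities may look identical. Also check that a substrate bypassing QuiA, such as succinate, rescues growth.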